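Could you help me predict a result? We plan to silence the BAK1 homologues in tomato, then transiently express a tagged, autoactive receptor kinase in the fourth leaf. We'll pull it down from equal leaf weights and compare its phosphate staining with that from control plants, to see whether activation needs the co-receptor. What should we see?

Your treatment takes away an entire component, while your question concerns just one thing it does. Components hold each other in place, so such treatments often alter how much of everything else is there. Washing lipids from fixed brain, for example, also swells and dilutes the tissue, probably inflating the share of MRI contrast assigned to lipids.

I'd suspect a paler band, but part of that could be missing receptor, which you would misread as failed activation.

In Nicotiana benthamiana, SOBIR1 levels fall when BAK1 is silenced, despite rising when its own kinase is disabled. Your pair may differ, so measure the receptor from equal total protein before any collapse. If it drops, the knockdown is confounded. Alongside, co-express dominant-negative BAK1, D416N or C408Y, in unsilenced leaves, with wild-type BAK1 and a neutral control for comparison. Check that receptor levels are similar, stain with Pro-Q Diamond and then Sypro Ruby, and report the ratio of phosphate to protein.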